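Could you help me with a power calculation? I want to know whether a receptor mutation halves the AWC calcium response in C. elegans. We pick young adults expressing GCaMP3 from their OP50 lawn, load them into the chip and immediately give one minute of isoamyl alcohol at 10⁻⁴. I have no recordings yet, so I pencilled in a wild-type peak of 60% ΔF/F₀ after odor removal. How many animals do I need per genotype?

Change the preparation before calculating anything. Wild-type adults straight from food should average near zero after that pulse, because feeding can effectively switch the removal response off. Even a more modest guess than 60% would assume a signal you probably won't have, and extra animals cannot reveal the halving of an absent response.

Hold the worms on a food-free plate first. Results differ between labs and the necessary interval is unknown, so check 0, 15, 30, 60 and 120 minutes, with at least ten separate animals each. Count time in the chip. Calculate (F − F₀)/F₀ from a fixed baseline window, and choose the shortest interval at which peaks reliably exceed those from buffer-only switches.

Use that group's standard deviation as σ and half its mean response above buffer as δ. For 80% power at a two-sided 5% level, you need roughly 16σ²/δ² animals per genotype, with a minimum of ten.

Match time off food between strains, and image both fed as well, since a mutation can alter feeding-state control itself.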